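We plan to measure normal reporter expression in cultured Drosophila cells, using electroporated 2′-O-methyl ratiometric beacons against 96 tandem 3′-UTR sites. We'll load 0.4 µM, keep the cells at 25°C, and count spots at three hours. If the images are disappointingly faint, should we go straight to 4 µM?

That would put much more probe onto a functioning target, and a heavier dose of any sensor risks changing the biology. Strong expression of a slow calcium indicator makes certain mouse hippocampal neurons more excitable, even causing seizures. Your beacons might likewise exaggerate what you came to measure, although that is unproven in fly cells.

In human fibrosarcoma cells, they increase mRNA and protein from 1.6 µM, probably by stabilising transcripts, while detection already plateaus at 0.4–0.8 µM. Susceptibility depends on the line. So titrate from 0.05 to 5 µM, scoring the fraction of coding-region FISH spots that the beacons find, and choose the lowest plateau dose. Accept it only if quantitative RT-PCR and flow cytometry, at three and 24 hours, match cells electroporated without beacons.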